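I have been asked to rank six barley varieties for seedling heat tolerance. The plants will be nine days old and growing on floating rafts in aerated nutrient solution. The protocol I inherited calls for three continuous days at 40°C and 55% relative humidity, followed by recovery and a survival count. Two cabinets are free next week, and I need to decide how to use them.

That 55% humidity at 40°C means a vapor pressure deficit of about 3.3 kPa, sustained for days. Young rice can dehydrate fatally in such air with its roots submerged, so my ranking could partly reflect water retention. I'll run every variety at both 55% and near saturation, matching air temperatures and replenishing the solution. Gaps that shrink in humid air will implicate water loss, while persistent gaps will suggest other protection. Barley may depend more on evaporative cooling than rice does, so I'll measure leaf temperature and water content before assuming humidity helps.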